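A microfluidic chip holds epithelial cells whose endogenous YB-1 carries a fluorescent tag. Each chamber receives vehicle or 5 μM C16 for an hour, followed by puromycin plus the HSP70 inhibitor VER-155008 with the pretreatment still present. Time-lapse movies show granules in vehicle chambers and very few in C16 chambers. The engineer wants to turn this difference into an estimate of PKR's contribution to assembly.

Begin with what makes a spot in the movie. Puromycin releases mRNA from polysomes. Call that amount R, and call the cytoplasm's capacity to keep it soluble B. In the proposed model, granules appear when R exceeds B.

Attributing the whole difference to PKR's control of translation assumes B stays fixed. However, C16, like actinomycin D, brings nuclear HuR and TIA-1 into the cytoplasm, potentially raising B. This pretreatment can even block arsenite granules without reducing eIF2α phosphorylation, so knowing a trigger's signaling route cannot predict the result.

Two unknowns require additional measurements. Fix parallel chambers after drug alone and drug plus stress, and stain phospho-eIF2α and HuR. For each cell, calculate:

H = mean nuclear HuR / mean cytoplasmic HuR

G = granule area × (mean granule YB-1 − surrounding YB-1)

Plot G against H across doses. Then flush out C16 while maintaining stress, allowing about an hour for both to recover. If they move together, the difference cannot simply be credited to PKR. This link is correlative, so estimate PKR's contribution by depleting it.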